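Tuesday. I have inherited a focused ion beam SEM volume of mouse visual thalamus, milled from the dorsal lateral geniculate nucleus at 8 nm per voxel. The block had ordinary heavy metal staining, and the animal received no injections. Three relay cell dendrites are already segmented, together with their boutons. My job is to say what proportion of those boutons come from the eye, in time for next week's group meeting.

My first impulse is to collect the big profiles with light mitochondria. But interneuron dendrites make F2 terminals of similar volume, and their mitochondria can be light too. Changing the microscope does not remove that overlap, and I cannot assume that vesicle shape will be readable.

So I will shortlist every pale or ambiguous bouton, whatever its size, and search its entire membrane. Anything that receives a synapse as well as making one is F2. I will follow the rest outward. A dendrite with presynaptic sites means an interneuron, while an axon with consistently pale mitochondria supports a retinal source.

This volume is small, so many parents will run off the edge. Those cases go into U, the unresolved count. With R supported candidates and N total boutons, including those without mitochondria, I will present a putative share of R/N to (R+U)/N.

Experience with this mix-up varies between labs, and I do not know its size here. I should record how many pale boutons turn out to be F2 and show that too.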